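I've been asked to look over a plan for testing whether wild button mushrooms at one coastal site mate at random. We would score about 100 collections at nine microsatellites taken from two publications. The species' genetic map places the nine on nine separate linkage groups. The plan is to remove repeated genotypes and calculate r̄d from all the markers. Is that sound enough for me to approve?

What does this test need from the markers? The standardized index of association, r̄d, measures association among loci, and using it to test random mating assumes that those loci are unlinked. Different names don't guarantee that. In a published fungal panel, one marker can lie inside another or partly overlap it. Counting both is likely to push r̄d upward and make a population look clonal. If names were all I had, I'd search the sequences against an assembly before approving anything.

Here, though, I have a genetic map, and it puts every marker on its own linkage group. Overlapping markers would be inherited together and would map to essentially the same position. That settles the question, even though the markers come from two sources. Dropping any would cost information and might merge genotypes that the full set can separate.

So the ordinary procedure applies:

1. I'll define multilocus genotypes from all nine markers.
2. I'll clone-correct by keeping one collection per genotype, so that a mycelium picked several times counts once.
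3. I'll run poppr's `ia` on the corrected data with `sample = 999`, which compares the observed r̄d with 999 permutations.
4. I'll report r̄d, its P value and the number of genotypes, citing the map as the basis for treating the loci as unlinked.

If the test isn't significant, I'll say that the data are consistent with random mating. If it is, I'll check whether we have pooled distinct lineages, and test within each before calling the population clonal. Pooling can create association even among unlinked loci.

The plan is sound, and I'll approve it with all nine markers.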